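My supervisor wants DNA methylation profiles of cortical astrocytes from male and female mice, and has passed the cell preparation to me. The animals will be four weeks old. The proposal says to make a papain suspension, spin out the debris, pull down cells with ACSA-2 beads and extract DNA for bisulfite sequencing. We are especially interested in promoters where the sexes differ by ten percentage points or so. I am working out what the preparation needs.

Every nucleus contributes DNA, so cell composition matters enormously here. With the proposal as written, one genome in three might belong to an O4-positive oligodendrocyte-lineage cell. The debris spin leaves those cells in, and they seem to bind ACSA-2 beads. A modest imbalance between preparations could create the very differences we are seeking at promoters where the lineages differ.

I will remove them first. That means 10 minutes of Fc block and 15 minutes with anti-O4 beads, both cold, followed by a wash and passage through an MS column on the magnet. I keep the effluent plus three 500 µL rinses. Only those cells receive ACSA-2 beads and go on to two new columns.

This ought to move me from roughly 60% astrocytes to the mid-eighties, although I cannot treat such sparsely tested numbers as a promise. I will compare depleted and untreated portions of one digest for purity, survival and DNA yield. I will also record O4 staining for each sex, and adjust the bead dose if much over 5–10% remains.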